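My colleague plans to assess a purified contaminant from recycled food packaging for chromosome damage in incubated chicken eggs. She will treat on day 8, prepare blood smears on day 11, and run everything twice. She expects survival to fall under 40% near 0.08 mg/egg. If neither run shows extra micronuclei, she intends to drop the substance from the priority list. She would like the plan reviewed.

A quick negative could remove a real genotoxin from the list. Embryo deaths prove exposure, but even benzo[a]pyrene tests negative when taken to strong toxicity on day 8. Running that schedule twice can simply reproduce the miss.

Her expected limit is well under the approximate 1 mg/egg trigger for a retest. If counts stay flat, she should redo range-finding on day 9, climbing from the day-8 limit to the highest dose that keeps at least 40% of eggs viable. She should then dose once on day 9 and compare coded day-11 smears with solvent controls. This reveals benzo[a]pyrene and the otherwise inconsistently detected potassium dichromate, although the support is just one follow-up apiece in White Leghorns.

Why should one day matter? Most likely, younger embryos die before the dose is high enough to raise micronuclei. A day later they can tolerate around tenfold more benzo[a]pyrene. Age itself or the shorter wait until sampling might also explain it.

The contaminant should stay on the list pending that retest.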